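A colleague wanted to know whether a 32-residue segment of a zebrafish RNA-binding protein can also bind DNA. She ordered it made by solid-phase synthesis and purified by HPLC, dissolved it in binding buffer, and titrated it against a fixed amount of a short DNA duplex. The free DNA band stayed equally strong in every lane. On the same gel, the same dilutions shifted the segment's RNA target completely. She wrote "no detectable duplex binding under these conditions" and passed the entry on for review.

Her conclusion is sound, and she can report it as written.

A negative DNA shift deserves suspicion when an RNA-binding protein has been purified from bacteria. Host RNA can stay with it, even through denaturing purification, and mask DNA binding, probably by covering the binding surface. Such material calls for a comparison of RNase-treated and mock-treated portions, with a control containing only RNase and DNA, and a check that the treated protein is soluble and free of RNA.

This peptide, however, was assembled chemically. It never met cellular RNA, so digestion would have nothing to remove and would only introduce RNase A, which can itself bind DNA. The complete RNA shift also shows that these dilutions contain active peptide.

She should finish in the ordinary way. She can repeat the titration with fresh dilutions, show the DNA-only lane and the RNA positive control, and state the buffer, probe and highest peptide concentration. The claim should stay limited to this segment and this duplex, since the whole protein or a different DNA might behave differently.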